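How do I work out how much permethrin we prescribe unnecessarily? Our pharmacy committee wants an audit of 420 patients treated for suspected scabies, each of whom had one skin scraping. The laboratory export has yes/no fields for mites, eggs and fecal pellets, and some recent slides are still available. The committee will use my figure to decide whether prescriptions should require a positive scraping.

Most people would filter for three "no" entries and call those prescriptions unnecessary. However, that group can include patients whose slides showed scabies. Scraping chops up mites, hatching leaves broken shells, and your export has no field for either. Up to about a third of positives could be misfiled, each one inflating your apparent overprescribing.

1. Ask the readers what they did with fragments. This matters most. If they reliably entered them as mites or eggs, this particular undercount disappears.
2. Otherwise, train readers with reference images and have all usable potassium hydroxide mounts reread at 100×.
3. Score five findings separately. Mites need mouthparts and most of the body in one field. Eggs need complete shells. Mite fragments are pieces with mouthparts, other body pieces or isolated legs. Eggshell fragments are V-shaped split shells, boat-shaped halves, slivers or irregular scraps. Pellets must lie in piles, and need two experienced readers' agreement when they stand alone.
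4. Have slivers and scraps photographed and checked by someone else before the slides are thrown out, since they resemble artefacts.
5. Divide slides with any accepted finding by slides reread. Repeat using only mites, eggs and pellets, and subtract to see what fragments contribute. Then check the effect of dropping positives supported only by slivers or scraps.
6. Where rereading is impossible, give the proportion "with mites, eggs or fecal pellets recorded" as a lower bound on microscopically confirmable scabies. Say that the others had none of those three recorded and that fragments were not logged separately. Avoid writing "no microscopic evidence."

Don't scale up the old count with a fixed multiplier. The size of the loss is poorly established, and it shrinks when slides with fragments also carry pellets.

Finally, tell the committee that a scraping can miss an infestation entirely. Even five negative findings cannot show that a prescription was unnecessary, so requiring a positive slide would leave some infested patients untreated.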